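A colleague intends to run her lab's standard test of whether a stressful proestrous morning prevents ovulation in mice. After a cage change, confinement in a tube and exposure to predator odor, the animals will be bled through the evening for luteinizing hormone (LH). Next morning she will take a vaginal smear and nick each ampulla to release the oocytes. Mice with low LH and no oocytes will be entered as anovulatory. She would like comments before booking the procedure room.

The dissection stops too soon to support that entry. Although most stressed mice with low LH and empty ampullae have no oocytes at all, an occasional one carries them further down the oviduct. The evidence is a very small number of mice from one strain, and entire cohorts can lack them, so she should check in every run, whatever earlier runs showed.

She should collect both oviducts about 16 to 17 hours after the expected LH peak, alongside unstressed controls that confirm cumulus-enclosed oocytes are in swollen ampullae by then. Any oviduct with an unswollen or empty ampulla should be teased completely open in buffered saline with fine needles, with counts, positions and damage noted.

The smear cannot stand in for this, since estrous cytology follows estradiol exposure even without ovulation. LH should be scored as its own outcome.

I would approve the plan with two reporting rules. Mice with oocytes beyond the ampulla form a separate class with timing unconfirmed, and "no ovulation detected by collection" is reserved for mice with both oviducts wholly empty.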